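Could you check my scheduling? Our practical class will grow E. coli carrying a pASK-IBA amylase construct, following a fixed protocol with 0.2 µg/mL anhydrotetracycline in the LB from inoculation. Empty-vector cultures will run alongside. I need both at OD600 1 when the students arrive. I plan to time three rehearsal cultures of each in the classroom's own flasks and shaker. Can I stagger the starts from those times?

Aeration often changes between rehearsal and class, but you are using the same equipment.

Your control does receive a real treatment, and such controls can mask an effect by sharing it. Specifically, anhydrotetracycline at inoculation can slow empty-vector E. coli while leaving plasmid-free cells unharmed, making a protein's burden seem slight. But that misleads only someone who credits the difference between strains to the protein. You need each strain's elapsed time, and any such delay will be included in both rehearsal and class.

Go ahead with the protocol as written. Average the three times to OD600 1 for each strain, and inoculate each that long before the session.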